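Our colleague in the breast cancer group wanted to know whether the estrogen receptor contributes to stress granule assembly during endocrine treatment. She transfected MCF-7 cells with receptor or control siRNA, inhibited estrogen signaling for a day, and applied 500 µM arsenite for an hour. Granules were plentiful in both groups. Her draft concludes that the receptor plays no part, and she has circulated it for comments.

That conclusion is premature, because stress this severe can override a supporting factor. Under pathway inhibition, estrogen receptor knockdown can delay assembly, much as androgen receptor knockdown does. She should try 0, 10, 20, 50 and 100 µM arsenite for 60 minutes in control-siRNA cells, choosing the lowest dose that gives clear granules with inhibitor but background without it. She should then compare the siRNA groups under that combination at 30, 60 and 75 minutes, watching for a temporary lag. About 20 µM is a reasonable guess, but these numbers come from prostate cells and need checking in hers.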